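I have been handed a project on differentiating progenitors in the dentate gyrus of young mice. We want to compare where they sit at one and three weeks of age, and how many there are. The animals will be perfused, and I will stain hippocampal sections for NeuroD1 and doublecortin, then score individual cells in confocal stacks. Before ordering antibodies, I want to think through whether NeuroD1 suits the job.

NeuroD1 misleads when its bulk mRNA is used as a measure of neurogenesis. In untreated slices cultured from week-old mice, that total stays about level while granule cell production largely disappears. Bulk measurements might have the same weakness in fresh hippocampus.

My measurement involves no pooled RNA, though. I will be looking at single cells in tissue fixed directly from the animal, and each NeuroD1-positive nucleus will be checked for doublecortin, which marks the cell as immature. Identifying differentiating progenitors this way is a standard, appropriate use of NeuroD1, and it does not depend on how the total transcript level behaves.

So the ordinary staining plan stands. I will sample sections systematically along the hippocampus, process both ages together and include controls without primary antibody. With the slides coded, I will confirm through each stack that the nucleus and the doublecortin-positive cytoplasm belong to the same cell, then record position and number, treating each mouse as one replicate. I am ordering both antibodies and going ahead.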